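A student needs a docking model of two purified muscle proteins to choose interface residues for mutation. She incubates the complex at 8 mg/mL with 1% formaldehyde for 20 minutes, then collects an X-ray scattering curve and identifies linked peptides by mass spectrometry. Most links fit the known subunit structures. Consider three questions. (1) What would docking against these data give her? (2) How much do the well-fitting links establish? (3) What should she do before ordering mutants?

(1) Immediate docking could yield an oversized model with false interfaces, misdirecting her mutations. Cell-strength formaldehyde can aggregate purified proteins within 10 minutes.

(2) They cannot establish integrity, because most links can remain plausible in damaged samples.

(3) She should remake the sample with fresh BS³, which usually preserves shape, using 1 mM for 30 minutes in amine-free buffer at pH 7.4. After quenching with 20-50 mM Tris, pH 8, she should compare background-subtracted scattering with untreated complex and dock only if the curves agree, especially at small angles.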